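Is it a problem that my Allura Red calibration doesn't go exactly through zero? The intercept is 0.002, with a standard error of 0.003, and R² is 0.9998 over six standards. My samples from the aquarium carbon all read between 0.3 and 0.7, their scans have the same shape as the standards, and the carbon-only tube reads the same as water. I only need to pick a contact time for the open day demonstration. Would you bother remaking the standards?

No, I wouldn't remake them. Your intercept is smaller than its standard error, so it is indistinguishable from zero, and 0.002 is less than 1% of your lowest sample reading. The matching scans and clean carbon-only tube also give no sign of interference.

Keep the fitted line and plot the percentage of dye remaining against time. Choose the shortest contact time that gives an obvious color change, using the same carbon dose and mixing you'll use on the day. Put an untreated tube beside the treated one against white card so visitors can see the difference.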